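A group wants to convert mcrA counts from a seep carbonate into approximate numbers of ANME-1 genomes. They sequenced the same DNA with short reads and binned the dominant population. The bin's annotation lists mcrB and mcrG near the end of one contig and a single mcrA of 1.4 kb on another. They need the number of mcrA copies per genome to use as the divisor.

The divisor follows from how this annotation could arise. Some ANME-1 have a 1.7 kb mcrA beside mcrBG and a very similar copy, about 300 bp shorter, elsewhere. Reads from the shared region fit both places, so assembly can stop inside the operon copy. The gene caller may skip the stump. Two loci then yield one annotation, and dividing by one would double the estimate if the assay detects both.

That process predicts traces you can test:

1. The short gene should have DNA on both sides. Look there for XerC/XerD-type integrases.
2. The stump should follow mcrG. Search the raw DNA from there to the contig end against full-length McrA in six frames, since predicted proteins omit it.
3. On a full-length reference, stump and short gene should cover shared positions, beyond assembler overlap, despite having different neighbors.

If these hold and reads support the junctions, infer two probable loci, and divide by the number your assay detects. This arrangement is known only from metagenome-assembled genomes, so confirm it by PCR or long reads.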